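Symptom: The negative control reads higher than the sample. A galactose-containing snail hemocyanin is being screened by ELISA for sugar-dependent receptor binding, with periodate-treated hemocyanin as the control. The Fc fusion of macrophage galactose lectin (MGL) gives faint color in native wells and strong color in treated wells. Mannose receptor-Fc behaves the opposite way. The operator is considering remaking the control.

Likely cause: This pattern is expected for such a protein. Oxidation destroys the exposed sugars that mannose receptor uses, but galactose and GalNAc substituted at position 3 lack the diol it attacks. These survivors may become more accessible to MGL, although that mechanism has not been demonstrated.

Action: Keep the batch and test whether the gain is specific.

1. Probe it with other Fc-tagged receptors, and run MGL against an oxidized glycoprotein that it normally ignores. A gain limited to particular pairs argues against general aldehyde stickiness.
2. Reduce residual aldehydes and repeat the assay.
3. Add EDTA or competing GalNAc to separate oxidized wells. Both should suppress true C-type lectin binding.
4. Run a periodate dilution series with a mock-treated sample, since dose may shift the balance between exposing and destroying ligands.
5. Compare a PNGase F digest, expecting lower mannose receptor binding and little change for MGL.

Reporting: Relabel the control as partially oxidized. Some glycans outlast either treatment, so the remaining signal does not show that MGL recognizes the polypeptide.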